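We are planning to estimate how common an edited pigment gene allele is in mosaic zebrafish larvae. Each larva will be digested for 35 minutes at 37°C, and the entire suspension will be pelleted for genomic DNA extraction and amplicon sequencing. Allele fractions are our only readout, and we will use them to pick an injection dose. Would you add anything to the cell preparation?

Your preparation can stay as it is. Extra controls become necessary when people interpret RNA from these suspensions, since warm digestion turns on larval stress genes and heat shock transcription occurs in cold digests as well. You are reading only genomic DNA, and new transcripts cannot change which alleles a cell carries. Process all dose groups alike, include uninjected larvae and a no-template PCR control, and calculate edited reads over total reads at the locus for each larva. Go ahead with the warm digest and choose your dose from those fractions.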